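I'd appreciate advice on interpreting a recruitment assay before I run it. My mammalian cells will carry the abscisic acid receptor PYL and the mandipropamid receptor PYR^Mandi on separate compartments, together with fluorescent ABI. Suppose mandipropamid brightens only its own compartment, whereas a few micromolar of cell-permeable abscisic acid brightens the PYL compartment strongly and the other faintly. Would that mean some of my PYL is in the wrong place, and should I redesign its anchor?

Leave the anchor alone for now. Micromolar cell-permeable abscisic acid can weakly activate PYR^Mandi, so correctly placed receptors could give exactly that picture. The engineered pocket might retain some affinity, or the receptor might join ligand-bound PYL–ABI complexes. A clean mandipropamid response says nothing about selectivity in the opposite direction.

Set up cells with ABI plus PYL alone, and cells with ABI plus PYR^Mandi alone. Challenge each with vehicle, its own ligand and the other ligand, keeping your concentrations and incubation time.

If abscisic acid recruits ABI in the cells with only PYR^Mandi, you have cross-activation. If the faint compartment appears with PYL alone, examine targeting and image overlap. If neither happens, cross-activation remains possible in coexpressing cells, so check there as well.

For cross-activation, your first attempt should be a lower dose. Try 200 nM and adjust from there, as expression and timing may change what is usable. Keep your constructs if, with both receptors present, the intended signal stays adequate and the faint one becomes small enough to tolerate.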